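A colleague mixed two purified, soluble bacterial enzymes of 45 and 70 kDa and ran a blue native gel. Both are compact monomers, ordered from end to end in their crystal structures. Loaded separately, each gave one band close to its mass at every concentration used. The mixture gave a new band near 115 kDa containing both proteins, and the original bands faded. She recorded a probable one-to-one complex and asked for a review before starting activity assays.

Her assignment is reasonable, and she should proceed with the assays.

Adding masses becomes unreliable when a component is disordered, since it can hold a complex far above the expected position or form its own ladder through the band of interest. Small membrane proteins raise a related difficulty because their mobility depends on lipid and detergent. Such samples call for verified complexes as standards under matching conditions.

These enzymes are soluble, fully ordered monomers, and their separate lanes show ordinary migration with no ladder. The usual calculation therefore applies: 45 plus 70 gives 115 kDa. A second copy of either enzyme would give 160 or 185 kDa, both poorer fits. The new band also requires mixing, contains both proteins and grows at the expense of the free forms. There is no reason to build a further panel of standards.

She should keep the word "probable," because mobility supports a composition without proving it. Apparent masses do not always agree between laboratories, so anyone repeating this should check the two single-enzyme lanes on their own gel.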